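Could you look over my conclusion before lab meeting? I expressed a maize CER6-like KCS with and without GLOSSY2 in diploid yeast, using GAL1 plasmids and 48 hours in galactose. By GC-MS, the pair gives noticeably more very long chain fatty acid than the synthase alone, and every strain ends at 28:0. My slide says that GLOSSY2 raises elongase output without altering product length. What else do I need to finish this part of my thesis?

You need one more experiment before claiming that length is unchanged. Under your conditions, a maize pair can look like a simple booster even though it can make 30:0 when expressed constitutively. More galactose replicates would not reveal that.

1. Move both genes behind the GPD (TDH3) promoter on high-copy plasmids, and use a wild-type diploid with its own elongase intact.
2. Grow three replicates in selective glucose medium at 30°C for 72 hours. Adopt the promoter, sugar and duration together, since it is not known which matters.
3. Run empty vector, KCS alone and GLOSSY2 alone in parallel.
4. Verify with standards that you can detect traces of 30:0 and beyond, then score amount and length separately.
5. Repeat in another diploid strain.

A longer product found in the pair and in no control supports extension, although it proves neither binding nor the mechanism in maize. For now, have the slide name your strain and say, "Amounts rose under GAL1 on galactose at 48 hours, but these conditions may conceal extension."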